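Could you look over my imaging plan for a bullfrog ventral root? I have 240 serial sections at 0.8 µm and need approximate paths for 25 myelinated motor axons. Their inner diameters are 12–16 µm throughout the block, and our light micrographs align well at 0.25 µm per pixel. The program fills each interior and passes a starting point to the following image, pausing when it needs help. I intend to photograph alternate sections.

Go ahead with alternate sections. Skipping increases total corrections when interiors are below about 4 µm, probably because slight wandering or misalignment pushes the seed off a target only a few pixels wide. Your smallest interior is 12 µm, or 48 pixels, across, so a central seed has ample room for such shifts.

Photograph 120 sections at 1.6 µm spacing, align them, and seed each axon near its center. Confirm that the first short stretch runs smoothly, then finish the series and inspect the paths for jumps as usual.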